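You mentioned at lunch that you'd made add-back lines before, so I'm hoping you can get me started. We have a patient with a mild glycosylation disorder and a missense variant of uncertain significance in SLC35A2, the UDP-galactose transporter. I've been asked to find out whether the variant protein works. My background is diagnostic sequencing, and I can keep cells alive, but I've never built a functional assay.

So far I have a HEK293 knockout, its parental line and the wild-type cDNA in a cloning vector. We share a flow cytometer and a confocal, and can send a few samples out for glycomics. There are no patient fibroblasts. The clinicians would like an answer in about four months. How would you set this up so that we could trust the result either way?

I'd make stable add-backs and measure rescue by lectin flow cytometry. Keep expression low, because excess protein can hide a mild defect.

- In month one, confirm that VVL or GSL-II binds the knockout more than the parent. Build identically HA-tagged wild-type, patient, known pathogenic and benign constructs, plus empty vector.
- In month two, make three independent pools each using doxycycline-inducible lentivirus, transducing under 30% of cells.
- In month three, titrate induction, allow four to five days, and compare binding at matched HA levels. Check abundance and Golgi localisation too.
- In month four, send parental, knockout, wild-type and variant samples for glycomics.

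Reproducibly poor rescue supports pathogenicity. Normal rescue is weaker evidence, and convincing only if your assay detects a known mild variant.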